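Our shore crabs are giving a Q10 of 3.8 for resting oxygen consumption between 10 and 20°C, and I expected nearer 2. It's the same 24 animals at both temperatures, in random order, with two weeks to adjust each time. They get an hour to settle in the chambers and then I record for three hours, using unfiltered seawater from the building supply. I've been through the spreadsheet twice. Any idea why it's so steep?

I'd suspect background respiration first, since you don't mention blanks. Microbes in unfiltered seawater grow and respire much faster at 20°C, which can inflate the warm rates.

1. Run empty chambers for the full four hours at both temperatures, including some that have just held a crab. To explain the whole gap, background would need to be at least about half your warm signal. If it's substantial, use filtered, UV-treated water, clean the chambers daily and subtract blanks taken before and after each run.

2. An hour is short for recovery from handling, and warm crabs may stay more active. Compare the first and last hours of your existing traces. If the warm rates are falling or spiky, let crabs settle overnight in darkened chambers and use the lowest 20% or so of readings. Shore crabs also have tidal and daily rhythms, so a 24-hour record helps.

3. The oxygen conversion could be off even if the arithmetic is right. Check that the probe was calibrated and compensated at each temperature, and that solubility uses the right temperature and salinity.

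If Q10 stays high after rerunning six crabs with blanks and overnight settling, it may well be real, since crabs can become very quiet in the cold. Report it as an acclimated Q10, given their two weeks at each temperature.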